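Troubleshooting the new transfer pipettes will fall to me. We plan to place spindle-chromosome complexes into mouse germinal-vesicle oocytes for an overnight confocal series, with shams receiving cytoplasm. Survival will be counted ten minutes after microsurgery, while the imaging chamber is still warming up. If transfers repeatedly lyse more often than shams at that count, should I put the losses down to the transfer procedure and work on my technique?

I know of one trap with these cells: most germinal-vesicle oocytes carrying a metaphase II complex fail to reach anaphase when filmed, yet show no such arrest when they aren't. That is why a stall seen in a movie needs comparing with manipulated and sham cells kept off the microscope.

The order of events settles my question, though. At the ten-minute count, the time-lapse won't have taken a frame, and the oocytes won't even have entered the chamber. A later recording can't explain an earlier death. Setting aside an unfilmed group would add nothing to this survival comparison, because every cell is still unfilmed at that point.

So an excess of lysis would belong to the transfer procedure, whichever step turns out to do the damage. I'll record lysed cells over operated cells for each session, alternating transfers and shams to keep handling times comparable. If the excess holds, I'll log it as a manipulation loss and adjust one thing at a time, starting with the pipette tip.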